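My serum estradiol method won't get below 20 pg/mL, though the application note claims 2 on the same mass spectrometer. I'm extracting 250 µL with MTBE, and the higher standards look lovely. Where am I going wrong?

My best bet is ionisation, since estradiol responds poorly in electrospray. Check whether the note used ammonium fluoride or derivatisation, and how much serum reached the column.

To separate the causes, run a neat standard equivalent to 5 pg/mL, stripped serum spiked to match before and after extraction, and extracted blanks with and without internal standard.

1. If the neat standard is weak, fix the ionisation. Use about 0.2 mM ammonium fluoride in water with a methanol gradient, in negative mode, monitoring 271 to 145 and 183. Flush out formic acid, which suppresses the signal. Reconstitute in 60 to 75 µL of 30% methanol and inject at least half.

2. If the neat standard is fine but the post-extraction spike is weak, lipids are suppressing it. Switch to hexane and ethyl acetate at about 85:15, and slow the gradient around the peak.

3. If both blanks are noisy or have a peak, background sets your limit. Try glass tubes and fresh solvents, and compare a water blank, since stripped serum can retain estradiol. If the peak appears only with internal standard, that probably carries unlabelled estradiol, which swamps your lowest standards. Use the smallest amount that gives precise areas, or a purer lot.

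4. If only the pre-extraction spike is low, extract twice and stop evaporating as soon as it's dry.

If you're still short, use 500 µL of serum or dansylate the extract (50 µL each of 1 mg/mL dansyl chloride in acetone and pH 10.5 bicarbonate, 60 °C, five minutes). Monitor 506 to 171 in positive mode with formic acid.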